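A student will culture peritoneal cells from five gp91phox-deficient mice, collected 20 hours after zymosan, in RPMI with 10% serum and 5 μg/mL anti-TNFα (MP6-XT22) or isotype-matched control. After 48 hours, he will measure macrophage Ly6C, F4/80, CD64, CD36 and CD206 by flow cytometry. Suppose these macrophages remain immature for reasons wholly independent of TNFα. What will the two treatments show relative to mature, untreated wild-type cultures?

If TNFα plays no part in the arrest, I expect neutralising it to leave the cause untouched. I still need to ask whether the antibody could promote maturation through Fc receptors. The matched control supplies the same constant region at the same concentration, so ordinary Fc binding should cancel between treatments.

What would not cancel is immune-complex formation, since only MP6-XT22 binds TNFα. However, I would roughly expect nanograms per millilitre of cytokine at most, against 5 μg/mL of antibody. That large excess favours sparse, small complexes, which are unlikely to drive a coordinated change in five markers. I also consider interference with CD64 staining, but this rat IgG1 should occupy mouse CD64 poorly, and any such effect would be shared by the isotype.

The wild-type cultures differ in both genotype and antibody exposure, but I see no antibody effect likely to close the maturation gap. I expect the anti-TNFα and isotype cultures to look alike and both to remain immature, with higher Ly6C and lower F4/80, CD64, CD36 and CD206 than the mature wild-type macrophages.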